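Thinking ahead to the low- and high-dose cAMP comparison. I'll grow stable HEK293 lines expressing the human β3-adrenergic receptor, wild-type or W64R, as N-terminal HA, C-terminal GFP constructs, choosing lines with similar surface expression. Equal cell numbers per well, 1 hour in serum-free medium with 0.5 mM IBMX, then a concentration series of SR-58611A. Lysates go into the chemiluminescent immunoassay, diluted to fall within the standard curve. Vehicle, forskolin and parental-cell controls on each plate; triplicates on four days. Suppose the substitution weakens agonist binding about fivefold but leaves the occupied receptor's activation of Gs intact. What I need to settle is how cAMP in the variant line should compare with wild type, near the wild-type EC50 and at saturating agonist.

A fivefold loss of affinity with unchanged efficacy means that the variant needs five times as much agonist to reach any given occupancy. With matched surface expression, equal occupancy should produce equal cAMP.

The tags could alter binding or coupling, but both receptors carry them, so they would have to affect one variant selectively to distort the comparison. That is unlikely, since small N-terminal epitopes and C-terminal GFP are generally tolerated by β-adrenergic receptors and lie away from the binding pocket. Receptor reserve is also plausible in overexpressing HEK293 cells and could put the EC50 well below the dissociation constant. However, similar reserve shifts both curves alike and preserves their separation. Forskolin should expose any large clonal difference in cyclase capacity.

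The variant curve should therefore lie about fivefold to the right, with the same plateau. At the wild-type EC50, assuming a Hill slope near one, wild type gives half its maximal response and the variant gives 1/(1 + 5), or roughly 17%. The variant thus makes about one third as much cAMP above basal. At saturating SR-58611A the two should be essentially equal, provided the series reaches several hundred times the wild-type EC50 so that the variant also saturates.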